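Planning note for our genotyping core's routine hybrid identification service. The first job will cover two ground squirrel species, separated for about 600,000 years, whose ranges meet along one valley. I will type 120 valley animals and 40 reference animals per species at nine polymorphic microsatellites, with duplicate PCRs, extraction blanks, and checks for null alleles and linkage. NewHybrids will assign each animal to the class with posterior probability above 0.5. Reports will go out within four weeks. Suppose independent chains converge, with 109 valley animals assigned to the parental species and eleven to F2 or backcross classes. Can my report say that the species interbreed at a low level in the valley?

We have eleven animals to explain, so let's ask whether we could get them without any interbreeding. Duplicate PCRs and blanks make sporadic miscalls and contamination unlikely, and the null allele and linkage checks cover the usual marker faults. Convergence tells us the chains agree on the posterior, but says nothing about whether nine loci can separate the classes.

Now we consider the markers themselves. Species separated for 600,000 years can still share ancestral alleles. Microsatellites also mutate rapidly up and down in length, so scoring by size merges alleles of independent origin. A pure animal can therefore carry alleles that look foreign. With 40 references per species we will miss some rare alleles, and pure valley populations may differ in frequency from the references. NewHybrids can accommodate such animals by calling them backcrosses.

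How much room is there for that mistake? Even with nine fully diagnostic loci, a first backcross carries on average only four or five foreign alleles out of eighteen. With shared alleles, its genotype can overlap substantially with the parental class, and our 0.5 threshold accepts a call that is barely more likely than not. Eleven of 120 is about nine percent, and we have nothing showing that our false assignment rate is lower. We also have no F1s. That is possible when crossing is rare, but it is also what we would expect from misclassified pure animals.

We can estimate the error without more bench work. We simulate pure and hybrid genotypes from part of the reference panel, then run them with the withheld references through identical settings, in batches resembling the valley sample. That tells us how many false hybrids to expect and what threshold controls them, although local frequency differences could make it optimistic.

The risk that these eleven are misassigned purebreds is too substantial for us to report interbreeding yet. We run that calibration first, and unless the calls clearly exceed its error rate at a stringent threshold, we report them as unresolved by this panel.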